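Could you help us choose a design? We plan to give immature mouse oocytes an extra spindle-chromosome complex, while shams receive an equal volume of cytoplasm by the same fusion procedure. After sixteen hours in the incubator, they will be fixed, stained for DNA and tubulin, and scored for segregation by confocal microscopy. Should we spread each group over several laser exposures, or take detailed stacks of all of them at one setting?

Most people would ask first about injury from fusion, but your shams undergo that too.

What catches my eye is that manipulated cells and controls will be compared under strong light. Observation can harm a stressed specimen more than a healthy one, and the harm then gets blamed on the stress. Frequent measuring flashes, for example, appear to inhibit chilled plants in a way that resembles cold injury. Likewise, oocytes with added chromosomes may stall during live filming because they tolerate it worse than shams do.

For that to happen, though, the light has to reach cells that have yet to divide. Yours are fixed before they meet the laser, so no exposure can change whether their chromosomes separated.

Take your second option. Choose one setting that resolves the chromosomes and spindle clearly, collect full stacks from every oocyte, and compare the proportions that segregated in the two groups.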